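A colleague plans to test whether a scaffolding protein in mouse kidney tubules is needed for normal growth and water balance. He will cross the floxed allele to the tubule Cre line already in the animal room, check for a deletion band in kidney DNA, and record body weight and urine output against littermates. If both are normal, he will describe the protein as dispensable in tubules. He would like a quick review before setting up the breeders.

Choose the driver by staining for complete loss of the protein before breeding the main cohort. A deletion band shows that some kidney cells recombined, and it would still appear if long stretches of tubule kept the gene.

The precedent is Lsd1 in mouse intestinal epithelium. Complete deletion with Villin-Cre JAX 021504 causes poor weight gain and usually diarrhea, but a Villin-Cre line that leaves undeleted patches can yield healthy-looking knockouts. That does not establish the same effect in kidney, so the plan needs its own evidence.

He should record the driver's stock number or allele, stain kidney sections alongside Cre-negative littermates, and search the targeted segments for remaining protein. If patches persist, normal readings would support only the claim that partial loss is tolerated.

Since results differ between labs, he should also raise small cohorts with the resident driver and a fully deleting one side by side, each with littermate controls, and compare weight and urine output. A deficit confined to one driver shows that the choice matters. I recommend approving the full study with whichever driver clears the protein throughout the targeted tubules.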